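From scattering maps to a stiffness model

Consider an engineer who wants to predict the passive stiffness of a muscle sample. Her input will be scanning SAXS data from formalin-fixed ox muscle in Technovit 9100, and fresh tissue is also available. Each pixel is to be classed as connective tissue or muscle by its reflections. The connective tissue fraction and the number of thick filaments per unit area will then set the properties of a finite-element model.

Both inputs would be wrong before the model ran. This resin removes collagen's meridional peaks, however robust the fibrils are mechanically, so the classifier overlooks connective tissue that is present. The myofibril peaks survive at about 1.4 times native q. Spacings are thus about 30% smaller, and filament density, which varies as 1/d², comes out roughly double.

These effects are known from very little material. Check them first by dividing one fresh sample into an unprocessed piece, a piece taken through every step before embedding, and an embedded piece. Include a visible collagenous seam in each, and scan a wide q range at working thickness and exposure.

In the resin data, examine summed profiles before fitting. Try two Gaussians initialised at 1.4 times the reference (1,0) and (1,1) positions, and confirm that their centres have a ratio close to √3. The resulting spacings describe processed tissue only.

The model needs near-native structure. Take both of its inputs from new scans of unembedded, formalin-fixed muscle, sealed so that it cannot dry.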